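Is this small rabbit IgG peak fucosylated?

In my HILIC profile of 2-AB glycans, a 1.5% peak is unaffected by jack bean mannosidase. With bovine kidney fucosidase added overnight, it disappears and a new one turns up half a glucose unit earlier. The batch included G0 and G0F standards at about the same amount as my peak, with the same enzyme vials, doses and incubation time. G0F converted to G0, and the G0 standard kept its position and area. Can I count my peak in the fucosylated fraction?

Yes, count it. Your G0 tube answers the one serious objection.

That objection applies when a tissue-derived fucosidase has not been checked for side activity. The bovine kidney enzyme sometimes holds a trace of β-N-acetylglucosaminidase, up to around 0.2%. Given a whole night, this can apparently clip terminal GlcNAc from minor glycans, and mannosidase then digests the exposed arms. The resulting disappearance looks like evidence of fucose even when there was none, so it calls for a glucosaminidase-only digest and mass spectrometry.

G0, however, is exactly the kind of glycan that would suffer, since it ends in GlcNAc and lacks fucose. Yours came through intact with the same lot, dose, time and substrate amount. The unwanted reaction is therefore not occurring at a level that matters here, while the G0F conversion shows that the intended one works.

Assign the half-unit shift to loss of core fucose and report the 1.5% from your untreated profile. Keep running that pair of standards whenever you open a new lot, as preparations differ.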